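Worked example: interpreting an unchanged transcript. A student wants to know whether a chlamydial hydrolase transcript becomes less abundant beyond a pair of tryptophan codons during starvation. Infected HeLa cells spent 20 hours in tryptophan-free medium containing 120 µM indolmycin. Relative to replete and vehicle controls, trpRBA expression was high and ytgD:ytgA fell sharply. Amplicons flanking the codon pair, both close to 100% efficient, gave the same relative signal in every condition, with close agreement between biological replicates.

Report that the hydrolase transcript showed no detectable polarity under this treatment. Calculate 2^(Ct5′ − Ct3′) for each replicate, and present the treated-to-control fold change with its confidence interval.

Such a negative is doubtful when starvation rests on medium withdrawal alone, which can switch on trpRBA and cause persistence while leaving a responsive transcript unpolarized. These cultures, however, received indolmycin to block tRNA charging, and the fall in ytgD:ytgA shows that polarity occurred in them. The ordinary reading therefore stands for the interval tested. Consecutive tryptophan codons do not make every gene respond.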